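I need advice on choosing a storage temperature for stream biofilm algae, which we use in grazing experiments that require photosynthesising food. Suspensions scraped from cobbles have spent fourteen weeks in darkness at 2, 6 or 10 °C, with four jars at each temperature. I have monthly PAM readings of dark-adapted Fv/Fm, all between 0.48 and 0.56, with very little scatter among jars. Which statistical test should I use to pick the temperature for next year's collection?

Fourteen weeks in darkness have passed, and none of your measurements tests the cells under sustained light. Fv/Fm reflects the potential efficiency of the photosystem II that still fluoresces, and it can hold steady or even rise while electron transport fades. Any test on those values could therefore select a temperature that leaves you with inactive food. Low scatter gives no protection against this.

Measure transport before you rank the temperatures.

1. Dark-adapt a sample from every jar for one fixed period of five minutes or longer, and calculate Fv/Fm = (Fm − Fo)/Fm.
2. Follow immediately with a rapid light curve. Start with nine steps of 20 seconds, using freshly scraped biofilm to find a range that reaches saturation.
3. For each irradiance E, find Y = (Fm′ − F)/Fm′, where F is fluorescence in the light and Fm′ is its maximum during a saturating pulse. Relative transport is rETR = 0.5 × Y × E, assuming that the two photosystems share light equally.
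4. Fit responding samples to rETR = E/(aE² + bE + c), and calculate rETRmax = 1/(b + 2√(ac)). Record transport in the others as undetectable once a filtered blank and active algae confirm that the instrument works.
5. Tally cells with and without pigment, and look for collapsed cells and chytrids. This is only a cross-check, since pigmented cells can also lack transport.

Compare rETRmax among the temperatures that still support measurable transport. If none does, none has been shown suitable for fourteen weeks of storage. The algae may yet recover, so return some to favourable conditions and repeat the curves for a week or more.

Your monthly records establish only that variable fluorescence persisted. How quickly the two measures might separate in stream algae is uncertain, so next year run curves at collection and then weekly at first, comparing each with its starting value.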